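Sixteen clusters of simulated probe molecules mark a druggable pocket in the program FTMap. That standard comes from soluble proteins. Many real regulatory pockets in G protein-coupled receptors fall short, probably because other sites compete for the probes, so pockets are better ranked within each structure.

Brain imaging software similarly treats dim parts of a scan as lying outside the brain. When EEG equipment darkens a patch of cortex, the patch goes untested and looks inactive. Both rules describe the usual specimen and eliminate a whole class of unusual ones.

**Exercise**

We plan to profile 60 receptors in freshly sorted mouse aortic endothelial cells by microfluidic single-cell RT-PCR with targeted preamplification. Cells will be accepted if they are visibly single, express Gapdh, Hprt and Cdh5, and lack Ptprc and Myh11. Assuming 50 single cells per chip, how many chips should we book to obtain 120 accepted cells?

**Solution**

The answer depends on the pass rate, and the criteria include outright absence of a transcript. If true members of a population normally carry a forbidden trait, they fail together, and sampling more hardly helps.

Aortic endothelium can be as unusual as the receptor pocket or the darkened cortex. Limited evidence shows that all its cells can carry a little of the smooth muscle transcript Myh11, for unknown reasons. Three chips might therefore yield no accepted cells, and the sort would take the blame.

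Judge Myh11 by its level. Include smooth muscle from the same aortas in a pilot, and plot Myh11 Ct for both populations. Place a cutoff midway between their medians, provided it falls in a clear gap. Keep Cdh5-positive cells with a higher Ct or no signal, and confirm that they generally express Gpr116 and Eltd1, with little or no smooth muscle Lgr6 and Mrgprf. Allowing roughly a fifth for contaminants leaves 40 cells per chip, so book at least three beyond the pilot, and adjust to its pass rate.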